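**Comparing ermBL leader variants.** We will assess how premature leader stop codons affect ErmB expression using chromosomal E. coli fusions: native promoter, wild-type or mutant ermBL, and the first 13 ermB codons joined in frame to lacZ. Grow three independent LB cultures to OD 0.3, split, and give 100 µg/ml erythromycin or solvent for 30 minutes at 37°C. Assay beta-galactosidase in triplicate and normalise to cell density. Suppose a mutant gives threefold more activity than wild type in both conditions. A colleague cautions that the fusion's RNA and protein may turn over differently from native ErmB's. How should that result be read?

Let's draw the two constructs next to each other. They share the promoter, chromosomal context, ermB start region and lacZ, and differ only in the leader. Both make the same fusion protein, so however its lifetime differs from ErmB's, that factor cancels when we divide mutant by wild type.

RNA deserves a little more thought, because a leader stop changes ribosome occupancy and could alter folding or decay. But that would begin in native sequence, which we have kept, and would be part of how the mutation affects expression. To create the whole result artificially, the mutation would need a threefold effect that depended specifically on downstream lacZ sequence. Nothing here suggests one, although the exact ratio could shift somewhat in the native transcript.

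We should also remember that beta-galactosidase is stable, so the 30-minute samples include enzyme made before the split, and erythromycin at this dose may slow new synthesis. That can blunt apparent induction. If activity barely rises with drug, the treated ratio may mostly reflect the existing pool. It cannot explain away the threefold difference in solvent, though.

So we read this as a real, roughly threefold increase in expression from the ermB start site caused by the leader mutation. It is present without erythromycin, and the measured fold response to drug is unchanged. The colleague's caution limits claims about absolute ErmB amounts, but leaves this comparison standing. We would only need RNA measurements to go further and separate increased translation from increased transcript abundance.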